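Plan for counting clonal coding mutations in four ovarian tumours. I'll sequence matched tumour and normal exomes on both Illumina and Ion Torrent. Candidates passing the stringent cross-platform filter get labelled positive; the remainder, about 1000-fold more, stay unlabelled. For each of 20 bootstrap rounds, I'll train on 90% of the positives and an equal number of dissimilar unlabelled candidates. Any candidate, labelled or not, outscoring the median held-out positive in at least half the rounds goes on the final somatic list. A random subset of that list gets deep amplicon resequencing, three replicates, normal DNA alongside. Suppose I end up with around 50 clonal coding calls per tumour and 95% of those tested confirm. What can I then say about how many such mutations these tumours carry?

Confirmation of 95% tells me the list is clean, but says nothing about what it omits. Could my cutoff be discarding real mutations? The held-out positives stand in for true variants the classifier hasn't seen, and by definition half fall below their own median. I should therefore lose roughly half of the unlabelled true mutations, and probably more, since those that failed the stringent filter tend to have weaker evidence. Labelled positives may fare better because they are usually in the training set, but they can be dropped too. Twenty rounds of voting stabilise that cutoff without lowering it, and resequencing only listed calls cannot reveal the losses.

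To estimate the total, I need to keep the stringent positives, lower the cutoff to retain perhaps 95% of held-out positives, and resequence samples from score bands below the original cutoff.

As planned, I can say these tumours carry at least roughly 47 clonal coding mutations each. That is a floor, and the true number could well be around twice that.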